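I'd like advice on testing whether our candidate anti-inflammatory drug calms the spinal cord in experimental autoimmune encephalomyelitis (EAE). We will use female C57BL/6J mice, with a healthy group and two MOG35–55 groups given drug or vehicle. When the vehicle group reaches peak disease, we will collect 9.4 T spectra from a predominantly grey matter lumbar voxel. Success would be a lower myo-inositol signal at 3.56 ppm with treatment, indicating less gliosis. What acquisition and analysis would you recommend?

Two metabolites share the 3.56 ppm position, and in mouse lumbar cord glycine is a major contributor alongside myo-inositol. Its fitted level goes up by about 30% at peak EAE. This probably reflects a true glycine increase, though myo-inositol may be increasing and leaking into that estimate. Your drug could thus shrink the peak without reducing gliosis. I would proceed as follows.

1. Include both compounds in the basis set from the first animal onward. This improves the cord fit and matters more than the finer settings.

2. Acquire your quantitative spectra at a 14 ms echo time, where both are measurable in healthy cord. A second scan at 30 ms can corroborate the glycine, which is weaker but still visible. It cannot exclude a myo-inositol rise, because myo-inositol no longer fits dependably.

3. Fit between 0.2 and 4.2 ppm to take in myo-inositol's 4.06 ppm resonance, and drop estimates with a fit standard deviation over 15%. These choices work, although others might do just as well.

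4. Record how many estimates each arm loses. Most vehicle mice will probably lack a usable myo-inositol value, so finding no difference would not mean that it held steady. Do not rely on the weak 4.06 ppm signal for reassurance, as neighbouring lactate appears to go up in EAE.

5. Run all three arms with and without glycine. Compare the residuals, then look at the correlation between the two metabolite estimates. Smooth residuals can occur even when the software cannot tell the compounds apart.

6. If adding glycine helps, and its estimates are reliable and separable in every arm, report the disease-related increase as probably glycine and test whether treatment lessens it. Failing that, or with peak areas alone, analyse glycine plus myo-inositol.

Freeze some cord for an assay if you need to know how far each compound moves. Gliosis is real in EAE, but change your success criterion so that any claim of reducing it rests on astrocyte and microglial staining.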